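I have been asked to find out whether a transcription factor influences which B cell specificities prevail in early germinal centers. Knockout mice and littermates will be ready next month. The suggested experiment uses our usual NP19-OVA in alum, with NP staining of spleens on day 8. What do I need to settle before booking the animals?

I need a contest with two visible sides. Our usual conjugate leaves OVA binders at less than about 2% of germinal center B cells, so a knockout that strengthens the winner could pass for normal. My bet is that closely packed NP wins through avidity, though it might also cover up OVA epitopes.

The important change is less hapten. NP9-OVA keeps NP ahead with plenty of OVA binders, and NP3-OVA puts OVA ahead.

If I make them, I'll react NP-OSu with 10 mg/mL OVA in pH 8.0 carbonate buffer overnight at room temperature. Linker-to-protein ratios of 1:1 and 5:1 are just my first stab, since they supply fewer haptens than the target labels imply. After removing free hapten, I'll calculate nominal loading as (A430/4230)/(A280/30590).

Each spleen gets both NP-PE and OVA tetramers, and I'll compare the ratio of binders between genotypes. Movement toward NP with NP9 and toward OVA with NP3 would point to stronger dominance. Movement the same way under both would mean counting naive precursors.

I'll try both batches in a few wild-type mice and book the cohort once both populations show clearly.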